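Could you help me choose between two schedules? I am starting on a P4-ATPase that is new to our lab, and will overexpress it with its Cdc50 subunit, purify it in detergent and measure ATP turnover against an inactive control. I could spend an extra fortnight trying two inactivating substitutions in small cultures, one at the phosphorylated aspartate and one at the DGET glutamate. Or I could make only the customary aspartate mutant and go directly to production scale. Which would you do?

An ATPase reading sums the activity of everything in the eluate, so a control is most informative when it holds as much complex as wild type and has been prepared the same way. That depends on the mutant expressing well, which makes your first schedule the better one.

The customary mutant can fall badly short. When Drs2p–Cdc50p is overexpressed in budding yeast, the aspartate substitution D560N leaves very little of either subunit to purify. The glutamate substitution E342Q is also inactive, yet gives full yield. Your protein could behave differently, and small cultures are the cheap way to find out.

Build the Asp-to-Asn and Glu-to-Gln versions and verify two or three clones of each by sequencing. Grow them alongside wild type, prepare membranes, and probe equal protein loads for the flippase and its partner.

Should sibling clones differ, look into the clones or cultures. Should both mutants drop equally, changing between them won't rescue the yield. A consistent drop in the aspartate mutant alone favours the glutamate mutant, and if neither drops, either is a candidate. Purify a small batch of your choice, confirm that it is inactive and yields both subunits well, and then move to production.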